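How much can fail before an outcome changes? In a developing nerve tract, many axons can stall at a turn while the others reach their target. Scoring arrival probably misses such defects because a few successful axons earn a normal score.

Likewise, a Borrelia mutant that colonises poorly can equal its parent in immunodeficient mice, probably because bacterial numbers level off. A smaller inoculum separates the strains. The mechanisms differ, but both tests award full marks for partial performance.

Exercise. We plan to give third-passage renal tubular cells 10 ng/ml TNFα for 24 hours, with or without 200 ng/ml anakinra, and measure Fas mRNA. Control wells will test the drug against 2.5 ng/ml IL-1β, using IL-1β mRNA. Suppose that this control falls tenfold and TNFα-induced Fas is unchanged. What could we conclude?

Solution. The verdict rests on an outcome that a remnant of activity might deliver. Unblocked receptors correspond to the successful axons, and Fas to arrival. In these cells, Fas is nearly maximal at one seventieth of that IL-1β challenge, while the control transcript keeps rising with dose. Leftover signalling could thus make a necessary mediator look dispensable.

We could conclude only that this treatment did not reduce induction. Independence requires demonstrated blockade of Fas itself. Map its IL-1β response down to baseline, then titrate anakinra against a fully inducing dose covering likely endogenous exposure. If a nontoxic concentration brings Fas near baseline, repeat the TNFα comparison there, measuring Fas in the control wells too.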